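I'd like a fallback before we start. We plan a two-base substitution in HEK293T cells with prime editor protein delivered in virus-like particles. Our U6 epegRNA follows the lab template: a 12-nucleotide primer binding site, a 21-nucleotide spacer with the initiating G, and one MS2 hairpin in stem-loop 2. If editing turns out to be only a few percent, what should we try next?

Consider which piece runs out first. In any system that is loaded once and never topped up, a slight defect in that piece can hold back everything else. Here it is usually the epegRNA, and your initiating G probably makes it harder to load. A low result could send you redesigning the edit, or abandoning a perfectly usable site.

So first trim the spacer to 20 nucleotides, which improves particle editing about three- to fivefold at some targets. Try both the genomic first base and a G replacing it, against your current guide at equal, subsaturating doses. If editing stays poor, transfect the recipients with either guide plasmid or editor plasmid a day before adding particles. Rescue by guide alone would show that guide supply still limits you. Since oligos are cheap, I would order the 20-mers now.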